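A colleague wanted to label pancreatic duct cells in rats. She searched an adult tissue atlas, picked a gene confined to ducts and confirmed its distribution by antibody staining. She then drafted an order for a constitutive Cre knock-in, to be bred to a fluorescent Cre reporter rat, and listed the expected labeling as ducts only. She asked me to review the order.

Her prediction is premature, because recombination is inherited from embryonic ancestors. In mice, Tnfrsf17 (BCMA) marks only antibody-secreting cells in adults, yet it is transcribed in 4- to 8-cell embryos and its constitutive Cre labels everything. Neither adult staining nor an adult direct reporter reveals such pulses. She should inspect her gene in rat embryos, stage by stage, from oocyte through early post-implantation. Early transcripts would not prove recombination, but would favor adult-induced CreERT2. Either way, she should compare blood and several organs with Cre-negative reporter littermates before expanding.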